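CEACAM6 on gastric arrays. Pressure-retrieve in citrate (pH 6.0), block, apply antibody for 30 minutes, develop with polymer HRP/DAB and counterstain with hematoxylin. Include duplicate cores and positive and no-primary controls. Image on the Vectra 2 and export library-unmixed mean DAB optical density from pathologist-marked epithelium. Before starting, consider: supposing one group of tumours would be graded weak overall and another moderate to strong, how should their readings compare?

Optical density measurement comes from clear, uniform solutions of absorbing dyes, and spectral unmixing assumes that each dye keeps the same spectrum at every concentration. I should check how well DAB in gastric tissue meets those conditions.

DAB is a precipitate that scatters as well as absorbs, and its apparent spectrum shifts in heavy deposits. The enzyme reaction can also plateau. I would therefore expect the darkest cores to be compressed together, with some signal misassigned to hematoxylin. To erase this comparison, though, the response would have to flatten while staining still looked weak. Pale brown lies well within the useful range, so the loss mainly affects distinctions among strong cores.

Uniformity is the other assumption. CEACAM6 can be concentrated on apical membranes or spread through the cytoplasm, and gastric tumours may contain lumens, mucin and intervening stroma that dilute a mean. A thin, intense rim could average lower than its visual grade suggests. That could misplace individual cores, but reversing the groups would require the stronger one to contain consistently much more unstained area, roughly enough to cancel a severalfold difference in intensity. Nothing here suggests that, and the pathologist's marking removes much of the irrelevant area.

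Otherwise, thin sections stained with DAB and hematoxylin are just the material this imaging system was built for. The grader and the instrument are also assessing the same brown deposit, while unmixing keeps differences in nuclear density from contributing much to the DAB reading.

I expect the moderate-to-strong group to give clearly higher mean DAB optical density, with the weak group lower but generally above the no-primary control. Some overlap among borderline or heterogeneous tumours would be normal. I would trust that ordering without treating the ratio of readings as a fold difference in CEACAM6 protein.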